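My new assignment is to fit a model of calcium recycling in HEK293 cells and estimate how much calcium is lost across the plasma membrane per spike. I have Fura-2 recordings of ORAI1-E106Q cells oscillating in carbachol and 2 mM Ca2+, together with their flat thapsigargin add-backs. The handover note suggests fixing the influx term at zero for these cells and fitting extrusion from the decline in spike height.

Fixing influx at zero could make me badly underestimate extrusion. Entry below Fura-2's detection limit may be replacing lost calcium, and my fit would credit that to efficient recycling. This trickle is inferred, and E106Q's effect varies with cell type, so I'll test ours. I need matched carbachol recordings from ORAI triple knockouts, plus mutant cells given 5 µM Gd3+. If both stop spiking while untreated mutants continue, I'll keep a nonzero influx term for the mutant and estimate loss per spike from the true zero-entry traces.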